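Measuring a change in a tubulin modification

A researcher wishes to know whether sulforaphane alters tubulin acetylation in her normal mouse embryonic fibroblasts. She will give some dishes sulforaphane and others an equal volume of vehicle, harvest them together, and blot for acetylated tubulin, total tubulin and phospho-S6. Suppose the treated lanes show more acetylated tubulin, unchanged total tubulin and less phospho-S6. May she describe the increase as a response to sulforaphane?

Bands of this kind arise because one antibody recognizes only acetylated tubulin, while another recognizes tubulin whether or not it is modified. Their ratio tracks the relative degree of acetylation. When dishes differ only in the compound added, a reproducible change in that ratio is a response to the compound.

Interpretation becomes harder when one treatment is asked to represent another. In mouse embryonic fibroblasts, sulforaphane reduces phospho-S6, lowers phosphorylation of the kinase S6K1 at Thr389, and raises tubulin acetylation. The S6K1 inhibitor PF-4708671 also reduces phospho-S6, which makes it look like a convenient replacement. In unstressed PC3 cells, however, it raises Thr389 phosphorylation and lowers acetylation. Anyone proposing that replacement must first compare inhibitor and stressor in parallel, and should not take for granted that the inhibitor leaves the kinase's non-catalytic functions undisturbed.

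This researcher is applying the very stressor that her conclusion names. Her inference does not depend on two treatments being equivalent, so an inhibitor arm is unnecessary and the ordinary procedure is sound.

She should first seed the dishes at equal density and give sulforaphane or vehicle for the same period, keeping the solvent concentration constant. Next, she should lyse them together and load equal amounts of protein on one gel. After probing, she should quantify exposures in which the bands are not saturated and divide acetylated by total tubulin in each lane. She should then express each treated ratio relative to its vehicle control, and repeat the experiment with independent cultures. The fall in phospho-S6 can be reported alongside as a second response to the treatment.

With a consistent increase over vehicle, she should state plainly that sulforaphane raises tubulin acetylation in her fibroblasts.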